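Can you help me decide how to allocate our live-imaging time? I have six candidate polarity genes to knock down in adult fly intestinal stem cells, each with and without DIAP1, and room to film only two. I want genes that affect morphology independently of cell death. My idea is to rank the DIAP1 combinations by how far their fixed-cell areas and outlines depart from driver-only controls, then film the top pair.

Change the reference before you rank, or you could spend the microscope time filming an effect of DIAP1. Expressed alone, it enlarges these stem cells, and larger cells have more winding outlines with or without it. A candidate could thus score on both measures while contributing to neither. This is known for one DIAP1 line with esgSu(H), so measure how your own combination behaves.

Include your DIAP1 line with the same driver and no RNAi in every batch, matched for age and induced and imaged with the others. A larger fraction of big cells than in driver-only guts tells you that the baseline has moved.

Next, score each combination against that group. Extra enlargement supports a persisting size phenotype. Mark candidates that only match it as unresolved for size, since their effect could have persisted or been replaced. For outlines, one practical option is to compare cells of about the same area, with the full population plotted beside them so that real effects are not filtered away.

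Give the imaging slots to the candidates that most clearly exceed DIAP1 alone.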